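A Cre driver can delete a gene completely in one part of a tissue and incompletely in the rest. In mouse retina, Rx-cre does this with floxed Nfia. Large portions of nasal retina lose NFIA protein entirely, while other regions keep scattered positive cells at much reduced density. A Cre reporter shows a matching pattern, with slight mosaicism outside nasal retina. AII amacrine cells, an interneuron type, are largely missing from these knockouts, and the few that remain in partly depleted regions all still contain NFIA. The likely reason is that they escaped recombination.

Where you sample therefore determines how complete a knockout you are examining. A dorsoventral section through the optic nerve head misses nasal retina, and a whole-retina average mixes fully deleted tissue with tissue that retains some protein. Pooling still reveals a large effect, roughly an 80% loss for AII cells, so it is fine for showing that a substantial loss occurs. The mistake is to read the remainder as cells that can develop without the gene, when they still make the protein. Even protein-negative survivors would not prove that, since AII cells persist when Nfia is deleted after they have formed.

To see whether this affects your animals, co-stain oriented knockout wholemounts for the target protein and a marker of a cell type that normally expresses it at that age. Compare the density of double-positive cells in nasal fields with that in dorsal and ventral fields, each relative to the same region in littermate controls. Higher dorsal and ventral values mean that central dorsoventral sections miss your best-deleted tissue.

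If so, the first thing to try is counting nasal retina separately, in oriented wholemounts or nasotemporal sections, against controls matched for position. Choose fields by loss of the protein rather than by loss of cells. Whether this improves on pooled counts isn't established, and it may not sharpen indirect effects. Type 2 cone bipolar cells, which do not express Nfia, show similarly variable loss in fully and partly deleted regions.

The nasal bias is an unexplained, qualitative pattern known from one Rx-cre colony, and whether it holds for other colonies, floxed genes or drivers isn't established. Where deletion is uniform, any consistently matched section plane will serve. With Rx-cre, plan for uneven deletion by default: keep track of which side is nasal, and stain the remaining cells for the target protein before interpreting their presence.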